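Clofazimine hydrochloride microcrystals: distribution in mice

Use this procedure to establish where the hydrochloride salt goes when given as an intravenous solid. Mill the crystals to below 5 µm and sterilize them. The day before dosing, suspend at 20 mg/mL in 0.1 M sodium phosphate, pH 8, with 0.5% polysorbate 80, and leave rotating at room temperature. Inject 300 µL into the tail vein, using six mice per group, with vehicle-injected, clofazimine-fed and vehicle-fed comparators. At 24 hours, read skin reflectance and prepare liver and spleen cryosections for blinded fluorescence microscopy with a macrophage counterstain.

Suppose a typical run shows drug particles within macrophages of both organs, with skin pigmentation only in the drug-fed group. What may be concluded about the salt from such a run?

The step I would look at hardest is the overnight suspension. Phosphate with polysorbate is a sensible vehicle for an insoluble neutral compound, because it assumes that the solid has nothing to exchange with the buffer. Your solid is the salt of a very poorly soluble weak base. It is stable in acidic, chloride-rich surroundings, and this vehicle is alkaline and has no added chloride.

Could enough convert to matter? At 20 mg/mL you have about 39 mM salt, against roughly 90 mM dibasic phosphate. The buffer can accept all of the HCl and still end up near pH 7, where free base remains the favoured solid. Fine milling, a solubilizing surfactant and a night of mixing all speed the change. A coating of base might protect some crystal cores, but I would expect extensive conversion before injection.

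The microscopy would not rescue the interpretation. Liver and spleen macrophages collect micron-sized particles of almost any composition, and they can turn clofazimine base back into hydrochloride in their acidic lysosomes. Even identifying salt in the sections would not prove that it arrived as salt. Likewise, pale skin at 24 hours could simply reflect slow release from either solid, compared with sustained exposure through feeding.

You can conclude that this injected clofazimine suspension, probably largely free base, reaches liver and spleen macrophages without detectable skin pigmentation at 24 hours. You cannot assign that behaviour to the hydrochloride. To do so, suspend the crystals immediately before dosing in a tolerable, mildly acidic, chloride-containing vehicle, such as unbuffered saline with polysorbate at about pH 4. Confirm the form by Raman spectroscopy or powder diffraction on solid recovered from the syringe, check that it has not aggregated, and include a size-matched free-base group if you want to claim that the distribution is particular to the salt.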